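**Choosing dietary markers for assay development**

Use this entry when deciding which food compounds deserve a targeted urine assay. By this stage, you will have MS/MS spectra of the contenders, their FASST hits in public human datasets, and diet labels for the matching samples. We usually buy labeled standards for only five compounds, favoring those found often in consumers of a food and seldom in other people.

1. **Hold off on ranking.** FASST scores simplified spectra, so a compound can collect hits that its raw data would not support. Occasional mirror plots cannot protect the shortlist.

2. **Download the original scan for every hit.** Set aside failed retrievals, because you cannot verify them.

3. **Rescore them all, which matters most.** Pair unfiltered peaks one-to-one within 0.02 Da and scale intensities consistently. Divide the summed products of paired intensities by √(Σa² × Σb²), taken over all intensities in both spectra. Conflicting peaks now count against the match.

4. **Require a cosine above 0.7 and initially three matched ions.** Examine borderline and two-ion cases yourself, since sparse evidence is easily misread.

5. **Log each compound's surviving fraction.** Losses can reach roughly nine in ten but are hard to predict, so no common correction will repair the ranking.

6. **Attach diet labels and rank by positive samples.** Check instrument type too, because it can mimic a dietary pattern.

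7. **Confirm the finalists against standards under identical conditions.** Isomers can survive rescoring.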